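A proteasome biochemist would assume that clipping the last residue from a docking tail disables it. Yet yeast proteasomes with a clipped Rpt2 tail withstand a challenge that separates them when all three docking residues are gone. The stump possibly still grips, making the tail seem unimportant.

Likewise, a potent enzyme can stunt yeast with its gene switched off, and its "dead" mutant can do so when abundant. Probably the switch leaks and the mutant works slightly. In both fields, a supposed zero seems to retain activity, concealing a real difference.

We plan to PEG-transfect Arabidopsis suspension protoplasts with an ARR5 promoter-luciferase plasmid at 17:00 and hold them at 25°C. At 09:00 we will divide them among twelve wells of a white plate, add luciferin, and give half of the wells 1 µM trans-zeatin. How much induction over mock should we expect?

This design also counts on one condition being silent. Slight activity there, once magnified, narrows the contrast. The untreated promoter corresponds to the leaky switch or clipped tail, and sixteen hours of accumulating luciferase probably supply the magnification. Expect bright wells and little induction, wrongly suggesting an unresponsive promoter.

An overnight rest raises background and can hide most of the induction, although the cells' own genes still respond. A tail can be removed entirely, but we need this promoter, so shorten the wait:

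1. Transfect in the morning and rest the washed cells at 25°C.
2. At 6 hours, split into at least four wells per condition and add D-luciferin to 200 µM.
3. Read the baseline every 5 minutes for an hour.
4. At 7 hours, add 1 µM trans-zeatin or mock and resume reading immediately.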